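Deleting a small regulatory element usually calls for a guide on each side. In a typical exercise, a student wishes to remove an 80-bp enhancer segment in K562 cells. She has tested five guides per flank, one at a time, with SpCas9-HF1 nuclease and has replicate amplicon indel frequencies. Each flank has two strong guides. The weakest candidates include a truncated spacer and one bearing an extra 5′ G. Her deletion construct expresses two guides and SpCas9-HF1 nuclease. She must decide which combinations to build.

The appropriate approach is to combine the best guides from each flank. That shortcut is unreliable when guides are tested with a nuclease and then used with a D10A nickase. Nicking makes different demands on the enzyme, and a weak nuclease guide of standard or unusual length can belong to an excellent nickase pair. Such projects need pairs screened with the nickase from the outset.

This deletion construct, however, carries the same nuclease used in the tests. Although there are two guides, each must make its own double-strand break, and the indel measurements are direct evidence of that ability. The student can proceed as follows.

1. Rank the guides within each flank by background-corrected indel frequency, checking that transfection was comparable.
2. Keep the two strong guides on each side and review their predicted off-target sites. Leave out the weak truncated and extended guides, since they cut poorly with the enzyme she will use.
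3. Build the four left-right combinations, confirming that the cuts in each bracket the whole segment. A PAM-out arrangement is not required.
4. Transfect each construct in three independent replicates, holding total DNA constant and including a non-targeting control. Record the transfected fraction.
5. Amplify across the region and sequence the shortened product to verify the junction. Compare deletion frequencies with a quantitative assay such as digital PCR, because ordinary PCR can favour shorter products.
6. Isolate clones from the best reproducible combination and genotype them for deletions, inversions and retained copies of the segment.

The four constructs still need comparing because two efficient cuts can be repaired separately without loss of the intervening DNA. There is no need, though, to begin with all twenty-five combinations. The single-guide results provide a sound shortlist.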